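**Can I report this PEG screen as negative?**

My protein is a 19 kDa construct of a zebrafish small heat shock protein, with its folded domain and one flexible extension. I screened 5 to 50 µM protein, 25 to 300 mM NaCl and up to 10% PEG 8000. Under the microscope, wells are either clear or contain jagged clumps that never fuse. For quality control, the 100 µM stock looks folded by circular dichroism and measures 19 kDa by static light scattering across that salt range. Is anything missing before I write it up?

You can report it as negative for the conditions you covered.

With this protein family, my first thought was oligomeric state. Many members purify as large cages, and stable assemblies can hold their flexible segments out of reach. Crowder then sticks the assemblies together, even if the separate chains could have made droplets. In that situation you would dissociate them with the minimum of urea, keep the urea present during the assay, and check a nonassembling mutant without it.

Your light scattering settles that concern. A 19 kDa construct that measures 19 kDa, above your assay concentrations and throughout your salt range, went into the wells as free chains. Adding urea would release nothing further, and it could destabilize the fold or suppress weak condensation.

Write that the construct remained soluble or formed irregular aggregates, with no droplets detected. Give the concentration ranges, pH, temperature and incubation time, and include representative images and the mass measurement. Keep the claim to this construct, since the full protein or a binding partner might behave differently.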